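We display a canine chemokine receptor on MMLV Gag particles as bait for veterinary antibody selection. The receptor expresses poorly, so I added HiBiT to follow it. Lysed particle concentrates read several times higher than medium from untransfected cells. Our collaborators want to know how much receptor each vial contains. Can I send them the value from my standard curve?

Luminescence from lysed particles can come from the particles as well as the tag, and untransfected medium cannot reveal their share. This happens with MMLV/VSV-G particles. Its size in your system is unknown, but it could rival a scarce receptor's signal. Check by making three independent batches with untagged receptor, concentrated identically and read alongside yours. After subtracting buffer, subtract their signal at equal p30 input, staying within the linear range. Convert the remainder only if it exceeds three standard deviations among those batches. Otherwise, report receptor as undetected above particle background.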